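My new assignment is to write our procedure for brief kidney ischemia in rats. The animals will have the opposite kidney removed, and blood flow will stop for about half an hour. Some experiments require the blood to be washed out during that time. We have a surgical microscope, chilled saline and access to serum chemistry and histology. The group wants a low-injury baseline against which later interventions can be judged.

Use a preservation solution at 4 °C whenever washout is required: that will be my first instruction. I would have reached for the saline, reasoning that anything cold slows metabolism. But a warm kidney full of blood tolerates half an hour fairly well, and filling it with cold saline can make the injury both larger and slower to heal. Cooling pays off according to the fluid. Saline does comparable damage at 4 and 15 °C, while histidine-tryptophan-ketoglutarate does less and benefits from the colder setting.

Where washout is unnecessary, I will keep simple clamping, since I have no assurance that even preservation solution improves on it.

I need to validate this locally, because the support comes from small groups of male rats and other labs do not consistently agree. I will run shams, clamping alone, vessel repair alone and both fluids, matching ischemia times. I will follow creatinine and urea from baseline through days 1, 3 and 5 and score necrosis after surgery. Shams should remain normal, and clamped rats should be improving by day 3.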